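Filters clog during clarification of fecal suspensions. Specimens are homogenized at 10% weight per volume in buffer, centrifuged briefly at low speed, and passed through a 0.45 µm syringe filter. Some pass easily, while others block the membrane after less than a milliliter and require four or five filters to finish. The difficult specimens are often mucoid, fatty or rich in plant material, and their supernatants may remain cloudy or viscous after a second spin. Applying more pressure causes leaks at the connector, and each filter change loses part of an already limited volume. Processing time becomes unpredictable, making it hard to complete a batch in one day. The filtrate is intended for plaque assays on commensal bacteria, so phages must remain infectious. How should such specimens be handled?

Dilute the difficult specimens further and spin them harder before filtering. A brief, slow spin leaves fine debris and mucus that quickly block the membrane.

Bring them to 2 to 5% in SM buffer, mix gently for 30 minutes in the cold, and centrifuge at 5,000 × g for 20 minutes at 4°C. Respin cloudy supernatants at 10,000 × g for 10 minutes, then use a 25 to 33 mm, 0.45 µm PES filter on a Luer-lock syringe. Chase with 1 ml of buffer to recover retained liquid, and record volumes to correct titers.

Appearance after spinning tells you what else is needed:

- Stringy supernatant indicates mucus, so dilute another twofold. Reserve DTT for cases where you have confirmed that your phages tolerate it.
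- A floating layer indicates fat, so keep the tube cold and draw from beneath it. Avoid chloroform, which inactivates some phages.
- Plant fragments call for a 70 to 100 µm strainer, followed by a 5 µm prefilter if haze remains.

Check recovery once by spiking a known phage into easy and difficult specimens, since spins and prefilters can cost some titer. Sorting specimens at homogenization will make batch times more predictable.

If one still clogs, filter only the volume needed for plating. Clarified supernatant can generally wait overnight at 4°C.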